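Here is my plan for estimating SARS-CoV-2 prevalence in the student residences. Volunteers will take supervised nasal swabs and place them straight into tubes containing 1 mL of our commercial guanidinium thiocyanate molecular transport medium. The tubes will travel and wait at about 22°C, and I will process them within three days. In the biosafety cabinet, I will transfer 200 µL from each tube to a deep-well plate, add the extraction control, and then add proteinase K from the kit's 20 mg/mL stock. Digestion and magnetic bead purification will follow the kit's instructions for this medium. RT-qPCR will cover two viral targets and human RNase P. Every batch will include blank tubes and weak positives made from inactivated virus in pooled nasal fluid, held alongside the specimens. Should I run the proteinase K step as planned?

Your proteinase K will be working in guanidinium thiocyanate, which is there to unfold proteins, so their compatibility matters. This enzyme is unusually tolerant of denaturants and is routinely used in guanidinium lysis mixtures, where unfolded substrates are easier for it to cut. Its tolerance does depend on concentration and temperature, and with an improvised mixture I would want a test. You, however, are following the kit's instructions for this particular medium, which is good reason to trust the digestion conditions.

The order of additions also looks sound. Your extraction control goes in before the protease, but it enters a sample whose RNases are already suppressed by guanidinium, and proteinase K does not digest RNA. The same protection makes three days at 22°C a reasonable wait, especially for short PCR targets. Carried-over protease could damage the reverse transcriptase or polymerase in a direct assay, but your bead washes remove it along with the salt, so you need no extra inactivation step.

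Could incomplete digestion of mucus quietly cost you weak infections and lower your prevalence estimate? Your weak positives are well placed to show that, because they contain virus in nasal fluid, wait alongside the specimens and go through the same extraction. A substantial general loss would make them amplify late or fail. An unusually thick specimen might behave worse than the pool, but its own extraction control should flag poor recovery or inhibition, while RNase P shows whether human material was collected. The blanks cover contamination during plate handling.

I can find nothing here that justifies a change. Dropping the digestion could reduce recovery from mucus, while diluting the samples or altering the incubation would take you away from the supported protocol for no evident gain. So yes, run the proteinase K step as planned, and I am confident it will do its job. Just keep bleach away from the tubes, spills and liquid waste, because it releases toxic gases with guanidinium thiocyanate.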